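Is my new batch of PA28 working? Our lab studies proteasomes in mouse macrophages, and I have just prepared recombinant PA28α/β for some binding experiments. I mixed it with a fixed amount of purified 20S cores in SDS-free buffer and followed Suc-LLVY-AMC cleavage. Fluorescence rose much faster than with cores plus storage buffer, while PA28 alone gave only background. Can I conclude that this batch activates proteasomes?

**Best answer:** Yes. This substrate becomes unreliable when you use it to infer which proteins macrophages have lost. Their gradient activity can barely change without PA28, and reports on LMP7 loss conflict. That work needs blots for both and, since results vary between labs, your own knockout controls.

You added PA28 to a fixed amount of purified cores, which it strongly stimulates, so the increase reflects your addition. Subtract the matching blanks, divide the initial rate with PA28 by the rate without it, and report the fold activation.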